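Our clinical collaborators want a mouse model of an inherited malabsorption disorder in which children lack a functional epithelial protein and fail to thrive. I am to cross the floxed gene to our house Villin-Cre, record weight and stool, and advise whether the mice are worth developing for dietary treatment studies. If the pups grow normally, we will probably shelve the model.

Before shelving anything, I need to know that the protein is gone everywhere. For Lsd1, complete loss from mouse gut epithelium causes poor weight gain and usually diarrhea, yet patchy knockouts can look healthy. That isn't established for our gene, so I will stain small intestine and colon beside Cre-negative littermates, looking for spared crypts. Labs get different results, so I will also raise small cohorts with our driver and a fully deleting one together, comparing weight and stool against littermates over weeks 2-12. My advice will rest on the completely deleted mice.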